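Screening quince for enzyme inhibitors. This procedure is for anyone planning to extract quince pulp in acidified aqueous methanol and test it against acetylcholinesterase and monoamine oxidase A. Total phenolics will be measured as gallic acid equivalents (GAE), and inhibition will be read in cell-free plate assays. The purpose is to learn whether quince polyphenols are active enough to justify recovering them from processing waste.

1. Run extract equivalent to 20–35 mg of pulp on reducing 15% SDS-PAGE beside a known amount of protein, and stain with Coomassie. Acidified methanol cannot be assumed to exclude protein: Annurca apple extracts retain thaumatin-like protein, in a fraction that inhibits MAO-A at low micromolar levels and acetylcholinesterase more weakly. That is a reason to check quince.

2. If only the reference stains, assay as usual, because comparable carry-over is unlikely.

3. If the extract shows a band, separate the protein from a portion. Gel filtration is one option. Collect beyond one column volume, since phenolics can emerge late, and confirm removal on another gel.

4. Assay untreated and protein-depleted portions of one batch together, with matched blanks, allowing for GAE recovery. Otherwise, batch differences or lost phenolics could pass for an effect of protein removal.

5. Read unchanged activity as little contribution from protein. Follow a drop with protease treatment and phenolic analysis of the protein fraction, since it may carry active polyphenols.

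6. Judge the case for recovery on the activity remaining in the polyphenol-containing fractions.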